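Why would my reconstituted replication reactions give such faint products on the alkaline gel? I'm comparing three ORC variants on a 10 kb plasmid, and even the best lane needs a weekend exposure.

My best bet is inefficient origin firing caused by a shared component, since all three lanes are weak. Product length helps separate the causes: faint but normal-length strands suggest poor initiation or labelling, while short strands suggest poor elongation.

1. Too few origins fire. Titrate DDK and S-CDK first, then try fresh Sld3/7, Sld2 and Dpb11. Load MCM before adding CDK, which inhibits loading, and keep chloride carried over from protein stocks low.

2. MCM loading is poor. Check for MCM retained on bead-bound DNA after a 0.5 M NaCl wash. Try 5 nM plasmid, 10 to 20 nM ORC, 45 nM Cdc6 and 100 nM Cdt1-MCM with 5 mM ATP for 20 minutes at 30 °C.

3. The label is weak or diluted. Phosphorus-32 halves every two weeks, so use a fresh lot and lower the matching cold dNTP to about 20 µM.

4. Forks stall. Check that topoisomerase is active, and include Mrc1, Csm3/Tof1, RFC and PCNA for full-speed synthesis.

Next time, run wild-type ORC at 10, 30 and 60 minutes, alongside a no-DDK control and a primed single-stranded template with polymerase. A strong primed-template signal clears the label and gel handling. Fix the gel in cold 5% TCA before drying to retain small products. If everything else checks out, swap in proteins from a working set, a few at a time.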